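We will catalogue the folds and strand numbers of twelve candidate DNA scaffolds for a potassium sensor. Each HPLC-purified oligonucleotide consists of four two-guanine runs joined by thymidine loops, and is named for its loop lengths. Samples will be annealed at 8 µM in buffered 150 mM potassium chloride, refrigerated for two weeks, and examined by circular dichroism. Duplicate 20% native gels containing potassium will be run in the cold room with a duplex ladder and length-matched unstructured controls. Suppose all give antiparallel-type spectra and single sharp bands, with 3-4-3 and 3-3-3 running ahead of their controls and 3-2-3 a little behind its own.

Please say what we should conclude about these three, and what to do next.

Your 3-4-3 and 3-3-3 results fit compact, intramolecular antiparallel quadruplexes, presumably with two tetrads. Before reading the slower 3-2-3 band as a larger molecule, ask whether anything besides strand number could move it that far. Mobility depends on shape and effective charge as well as mass. A strand of only sixteen nucleotides may shed little drag by folding, bound potassium offsets some charge, and a shorter central loop could change how all the loops protrude. A folded monomer might therefore trail its control slightly. A compact dimer could run there too, and both could give a sharp band and an antiparallel spectrum. That spectrum argues against an unfolded strand, but neither it nor the duplex ladder can count strands.

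Enter 3-4-3 and 3-3-3 as probable monomers, and 3-2-3 as antiparallel-type with its strand number unassigned, keeping all three as sensor candidates. Then measure 3-2-3 by sedimentation equilibrium, with 3-3-3 for comparison. Use the aged 8 µM samples in the same cold potassium buffer, since a higher concentration could create multimers absent from your gel. About 5 kDa would mean one strand, and 10 kDa two.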